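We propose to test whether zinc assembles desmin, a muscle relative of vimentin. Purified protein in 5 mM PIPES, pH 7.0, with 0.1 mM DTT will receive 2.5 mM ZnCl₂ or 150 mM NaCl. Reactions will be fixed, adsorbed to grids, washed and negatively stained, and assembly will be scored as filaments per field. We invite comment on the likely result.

**Review.** Zinc binding by DTT is no serious concern, given the twenty-five-fold excess of metal.

My reservation is that the score describes only the portion collected. If the main product stays behind, both its amount and its character will be misjudged. In rhesus placenta, for instance, keeping only early enzyme digests yields few, impure cells while the best remain in the discarded tissue.

With vimentin, zinc gives sparse grids despite forming large bundles, which probably never adhere or are blotted off. I suspect that desmin could also score falsely low, although it may behave differently.

Please check by combining 5 µL of 10 µM desmin with 5 µL of 5 mM ZnCl₂ on a slide. Cover it and, after 15 minutes, examine it unwashed by differential interference contrast, then confirm any fibres using fluorescent desmin. Also spin a parallel reaction at 100,000 × g for 30 minutes. Abundant pelleted protein beside empty grids would suggest missed product. Retain electron microscopy for the NaCl filaments.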